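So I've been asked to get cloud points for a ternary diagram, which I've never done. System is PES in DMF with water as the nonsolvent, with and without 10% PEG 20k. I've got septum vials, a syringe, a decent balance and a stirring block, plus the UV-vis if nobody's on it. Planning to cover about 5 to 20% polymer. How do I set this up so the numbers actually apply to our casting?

Titrate weighed polymer solutions to permanent turbidity at your coagulation bath temperature, using the same polymer lots and DMF as for casting.

1. Dry the PES overnight at about 120 °C and the PEG under vacuum at room temperature.
2. Prepare 10 g each of 5, 8, 12, 16 and 20 wt% PES, with and without PEG. Match your dope's definition of 10%, usually total solution mass. Dissolve sealed at 60 °C, equilibrate at bath temperature and check they stay clear.
3. Add water through the septum while stirring, weighing after each addition. Expect very roughly 1 g, less with PEG or more PES, so run one scouting vial, then approach the endpoint in 10 to 20 mg steps.
4. Let local precipitate redissolve between additions. For viscous samples, use 1:1 water/DMF or warm and cool back.
5. Record the first haze that persists for 30 minutes, in triplicate. Viewing against black with side lighting is adequate; transmittance at 600 nm is an optional check.
6. Plot final mass fractions, including all titrant. Group PEG with DMF and label that diagram pseudoternary.

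Keep one endpoint vial overnight, since PES/DMF can gel slowly, and record gelation separately. The curves show how much water your dope tolerates, but pore structure also depends on exchange rates, so compare them with test casts.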